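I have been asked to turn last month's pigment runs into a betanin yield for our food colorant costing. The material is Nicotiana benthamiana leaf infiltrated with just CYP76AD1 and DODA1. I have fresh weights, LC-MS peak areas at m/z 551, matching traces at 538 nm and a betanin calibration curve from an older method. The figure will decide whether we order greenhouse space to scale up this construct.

Normally I would convert the 551 area straight into betanin, but that could price the wrong compound. With no glucosyltransferase supplied, these leaves should mainly make gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. Mass and absorbance cannot separate the two. Evidence for this is limited, so I will run both standards beside the extract on a C18 gradient that resolves them, match retention times and spike each separately. Only verified betanin enters the costing. If gomphrenin I dominates, we need a 5-O-glucosyltransferase before scaling up.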